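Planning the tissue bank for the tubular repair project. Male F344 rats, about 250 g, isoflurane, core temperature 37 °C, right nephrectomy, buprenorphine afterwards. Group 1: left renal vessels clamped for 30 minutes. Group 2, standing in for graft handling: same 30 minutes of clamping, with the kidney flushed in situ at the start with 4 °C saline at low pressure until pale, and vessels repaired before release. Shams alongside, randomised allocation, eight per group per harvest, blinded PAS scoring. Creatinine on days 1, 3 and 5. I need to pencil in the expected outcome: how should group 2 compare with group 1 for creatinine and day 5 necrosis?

My first instinct is to credit group 2 with cold protection, since cooling is how grafts survive ischaemia. But a clinical graft is large and stays in ice after its flush. This kidney weighs about a gram, receives only enough saline to blanch it, and then lies in a rat held at 37 °C. With nothing keeping it cold, it should regain most of its temperature within several minutes. Most of the half hour will therefore be warm ischaemia, with only a small discount at the start.

Washing out the blood could help independently, by leaving fewer red cells to pack the outer medulla. Against that, congestion largely develops as blood returns through injured vessels, so an initial washout won't abolish it. I have also replaced blood with a fluid containing no buffer, colloid or impermeant. Once the sodium pumps fail, sodium chloride and water enter tubular cells freely. Preservation solutions are formulated to resist that swelling, whereas saline in a rewarming kidney does nothing to oppose it and may aggravate it.

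Then there are the vessels. Low pressure should limit flush damage, and clamp time is matched, but only group 2 is cannulated and repaired. Spasm, narrowing or a small thrombus could prolong poor perfusion after release. With the right kidney removed, any such deficit will appear directly in creatinine. That probably cancels whatever the brief cooling buys, and could outweigh it.

Timing will blur small differences as well. Creatinine should be highest at the day 1 sample and recovering by day 5, when regenerating epithelium and casts will be replacing much of the frank necrosis. Eight rats per group won't reliably resolve a modest shift.

I'll pencil in group 2 as similar to or somewhat worse than group 1 for both creatinine and day 5 necrosis, with more scatter. I'm fairly sure there will be no substantial protection, and less sure of any excess injury. I'll bank it as flushed warm ischaemia.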